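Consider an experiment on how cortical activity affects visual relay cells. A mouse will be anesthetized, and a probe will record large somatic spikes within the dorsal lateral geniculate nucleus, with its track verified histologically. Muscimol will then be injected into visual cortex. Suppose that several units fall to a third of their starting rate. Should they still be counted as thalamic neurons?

Falling rates cause trouble when muscimol is used to identify axons recorded inside the cortex. In anesthetized mice, a large dose can remove most of a thalamic axon's firing and make it seem local, although laboratories disagree and each should check its own preparation.

Here the electrode records cell bodies in the geniculate itself. Their location establishes their origin, whatever lowers their rate, and no pharmacological test of identity is needed. Count the units as thalamic neurons and report their rate changes in the usual way.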